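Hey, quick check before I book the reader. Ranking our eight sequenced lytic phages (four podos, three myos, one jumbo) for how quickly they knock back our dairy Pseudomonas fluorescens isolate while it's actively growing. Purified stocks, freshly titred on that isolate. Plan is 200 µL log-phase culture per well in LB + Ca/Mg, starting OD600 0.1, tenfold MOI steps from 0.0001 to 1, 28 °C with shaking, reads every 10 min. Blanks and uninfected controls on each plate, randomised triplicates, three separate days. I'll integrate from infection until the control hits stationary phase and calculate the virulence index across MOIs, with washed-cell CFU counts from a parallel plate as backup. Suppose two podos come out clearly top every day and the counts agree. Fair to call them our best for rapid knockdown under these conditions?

For two podoviruses to win every day without really being best, something would have to favour them in both the optical readings and the counts, so I am looking for a bias the two share.

Dose is one candidate, since a phage that plaques inefficiently gets added at a higher true MOI than intended. But the stocks are freshly titred on this isolate, and the phage most likely to be undercounted is the jumbo, with its tiny plaques. That would flatter the jumbo, so it would not explain a podovirus win. Purification also makes killing by carried-over lysins or bacteriocins unlikely.

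Optical density can mislead when infected cells swell or linger without lysing, as might happen with the jumbo, or when Pseudomonas clumps and a phage depolymerase changes that clumping. Viable counts would expose dead cells that still scatter light, and dispersing clumps would tend to raise colony numbers. Counts have their own weakness, because free phage can kill cells during plating, but washing reduces that. Cells already infected will still fail to form colonies, so counts can fall ahead of lysis, yet that cannot produce a matching drop in turbidity. Agreement between the two is therefore meaningful.

I also wonder whether the index measures speed or merely lasting suppression. Ending the integration when the control reaches stationary phase limits the influence of late resistant regrowth and matches your interest in growing cells. The low MOIs reward fast multiplication over several rounds, which is a legitimate part of rapid knockdown across this dose range. Performance in cold milk or biofilms could differ, but you are not claiming anything about those.

I would go ahead as planned and book the reader. If the same two come out clearly ahead each day and the counts agree, it is fair to call them the best of your eight for rapid knockdown under these conditions. I am quite confident that the risk of a misleading ranking is small.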